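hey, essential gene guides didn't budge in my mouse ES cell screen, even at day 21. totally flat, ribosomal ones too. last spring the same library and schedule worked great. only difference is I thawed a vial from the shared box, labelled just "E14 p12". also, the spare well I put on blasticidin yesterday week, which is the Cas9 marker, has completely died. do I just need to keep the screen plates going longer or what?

No, more time won't help. That vial is almost certainly parental E14 without Cas9, which explains both the blasticidin death and the flat ribosomal guides. A silenced Cas9 cassette is less likely, and also means restarting.

1. Stop the screen. To confirm, PCR for Cas9 from genomic DNA, with a positive control.
2. Find last spring's Cas9 stock and check that it survives your usual blasticidin dose. If none remains, transduce E14 with Cas9 and select for 7 to 10 days.
3. Test cutting with a reporter or validated guide, aiming for at least 70 to 80% editing before using more library.
4. Check for mycoplasma, bank clearly labelled vials, and rescreen on your old schedule.

Flag the shared vials so nobody else gets caught.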